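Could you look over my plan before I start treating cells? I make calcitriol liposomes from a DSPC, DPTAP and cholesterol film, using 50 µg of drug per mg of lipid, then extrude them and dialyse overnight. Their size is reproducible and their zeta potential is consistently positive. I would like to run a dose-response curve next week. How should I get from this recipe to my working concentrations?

Start by swapping DSPC for unsaturated DOPC, unless you need a rigid bilayer. Your present recipe probably keeps just 2% or so of its calcitriol, leaving doses calculated from input about fiftyfold short. DOPC should keep around 60%, whereas going anionic would gain you nothing. Expect similar size and zeta readings with either phospholipid, so do not use them to judge loading. Evidence for these percentages is limited, so run reversed-phase chromatography on samples taken before extrusion and after dialysis. Then build your curve from each batch's measured final concentration.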